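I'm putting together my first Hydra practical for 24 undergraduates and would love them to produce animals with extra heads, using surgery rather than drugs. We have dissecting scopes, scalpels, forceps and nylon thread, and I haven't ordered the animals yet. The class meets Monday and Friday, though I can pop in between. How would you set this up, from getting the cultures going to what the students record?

I'd impale headless, footless animals on nylon overnight. Request the Basel strain of Hydra vulgaris from a research lab, or 105 as a second choice. Avoid AEP and its transgenic derivatives, which may heal these wounds without making any extra heads.

- Start six weeks ahead, growing about 300 in Hydra medium at 18 °C and feeding rinsed brine shrimp three or four times weekly. Rehearse once to check your yield.
- On Monday, give each pair 15 budless animals starved for a day. They remove heads and feet, skewer ten crosswise on 0.2 to 0.3 mm monofilament, and briefly stab five as controls. Cutting the nylon obliquely eases entry.
- Early Tuesday, slide them off into individual wells.
- On Friday and the following Monday, students record survival, extra tentacles and complete heads with mouths. Pool results, as only some will respond.

If the rehearsal disappoints, graft hypostomes into body wounds, which is fiddlier but dependable.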